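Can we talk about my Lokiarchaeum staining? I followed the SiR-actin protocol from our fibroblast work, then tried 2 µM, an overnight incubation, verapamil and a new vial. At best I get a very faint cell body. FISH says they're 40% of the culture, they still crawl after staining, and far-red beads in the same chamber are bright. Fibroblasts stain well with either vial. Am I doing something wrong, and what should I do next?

I doubt you're doing anything wrong. Switch to the original SPY650-FastAct, which labels cell bodies and moving protrusions in Ca. Lokiarchaeum ossiferum. Check the name when ordering, because FastAct_X, like SiR-actin, barely stains them, probably through poor binding to the divergent Lokiactin. Your beads and fibroblasts clear the microscope and the stock, and verapamil may do nothing to archaeal pumps, so I'd stop adjusting dose and time.

Dilute FastAct stock 1:1,000 into late exponential or stationary culture, and seal it anoxically in an uncoated glass chamber, since poly-L-lysine slows the cells. Incubate for at least three hours, then image near 22 °C with gentle 640 nm excitation every 10 to 30 seconds. Other strains may differ, so try one chamber first, and check that the bacteria and an unstained sample stay dark.

FastAct can roughly halve protrusion growth speed, so use it to locate actin, and measure native rates in unstained cells from the same culture by anoxic phase contrast or DIC.

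If FastAct also fails, suspect binding, entry, or dye being lost to precipitate or degraded in reducing medium. Fix some culture in 2 to 4% formaldehyde at the medium's salinity, wash, permeabilise briefly with 0.1% Triton X-100, and stain alongside fixed fibroblasts. Avoid methanol or ethanol, which can spoil binding. Also incubate some probe overnight in spent medium and test it on fixed fibroblasts. If that fails while fresh probe works, suspect the medium and try labelling in fresh, particle-free anoxic buffer. If the medium is harmless and Loki stain only after permeabilisation, entry is the obstacle. If only the fibroblasts stain, poor binding is likeliest.

To confirm the localisation, or as a fallback, use immunofluorescence with an antibody raised against Lokiactin. Ask the Schleper or Pilhofer labs about their antibody and protocol, and check that the epitope is conserved in your strain. Include a secondary-only control and use the bacteria as internal negatives. For this, let cells settle onto coated coverslips and use wide-bore tips, because the protrusions break easily. If you need to see the filaments themselves, cryo-electron tomography is the best route.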